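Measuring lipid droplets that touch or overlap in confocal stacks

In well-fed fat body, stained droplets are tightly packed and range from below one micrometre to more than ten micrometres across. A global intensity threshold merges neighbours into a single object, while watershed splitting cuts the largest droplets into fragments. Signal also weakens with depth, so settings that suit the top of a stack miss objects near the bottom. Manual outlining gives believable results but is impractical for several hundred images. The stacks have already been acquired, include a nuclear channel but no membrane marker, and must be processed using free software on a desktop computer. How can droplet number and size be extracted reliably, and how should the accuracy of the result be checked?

Use Cellpose, which is free and usually separates touching droplets much better than thresholding. Start with a small model such as cyto3, correct its output on 10 to 20 crops spanning your conditions and depths, and fine-tune it. Segment slices in 2D and stitch them into 3D objects, starting with an overlap threshold near 0.3. If one diameter setting cannot cover the range, run small and large settings and merge them, discarding fragments inside large droplets.

Normalise intensity slice by slice beforehand, and analyse a fixed depth range where edges remain clear, since rescaling cannot recover lost detail. If Cellpose is too slow without a graphics card, train ilastik on interiors, boundaries and background, then use the interiors to seed a marker-controlled watershed in Fiji's MorphoLibJ.

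Report size distributions, lipid volume fraction and droplets per tissue volume or per nucleus. Without membranes, counts per cell are only averages. Exclude truncated droplets from sizing and set a minimum diameter. If the z spacing is coarse, report cross-sectional areas instead.

Validate against about ten blindly annotated subvolumes from animals not used for training. Measure missed, false, merged and split objects, plus diameter error, by size, depth and condition. Precision and recall around 0.9, or close to the agreement between two annotators, are reasonable targets. Then freeze the settings and use animals as replicates.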